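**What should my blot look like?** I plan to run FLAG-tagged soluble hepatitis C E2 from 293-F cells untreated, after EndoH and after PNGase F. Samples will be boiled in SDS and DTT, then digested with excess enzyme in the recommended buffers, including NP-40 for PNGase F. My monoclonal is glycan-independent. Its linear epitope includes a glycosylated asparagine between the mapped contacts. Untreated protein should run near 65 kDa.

**Best answer:** Incomplete digestion is the usual worry, but denaturation and excess enzyme make that unlikely. More important, you're following three chemical forms with one narrowly specific probe. Any form lacking the local feature it recognises will look absent. Microbiologists meet this when primers made for a reference gene skip a divergent copy, leaving its mutations unreported.

Your divergent copy is the PNGase F product, in which each glycosylated asparagine has become aspartate. The lane you'd expect to be brightest could suggest that you had lost the sample.

Plan for that lane to be faint or blank. An antibody spanning the site can fail without needing the glycan or having that asparagine as a critical contact, probably because of the new charge. This is known for just one antibody, so sketch a dashed band at 35 kDa labelled "present, possibly undetected". EndoH leaves the asparagine, so that lane may stay visible, shifting little if your glycans are mostly complex. Check with a duplicate anti-FLAG blot and a Coomassie gel, including PNGase F alone because it also runs near 35 kDa.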